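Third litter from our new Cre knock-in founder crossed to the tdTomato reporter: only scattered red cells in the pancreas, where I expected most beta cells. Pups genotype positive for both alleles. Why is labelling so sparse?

Most likely the knock-in allele makes too little Cre, so only occasional cells recombine. Founder mosaicism wouldn't explain it, because a pup that inherits the allele has it in every cell. I'm assuming constitutive Cre; with CreER, scattered cells are just the expected leak without tamoxifen.

These are the causes I'd consider, in order:

- The design may give weak expression. A retained selection cassette can suppress the locus, and Cre after an IRES is often poorly expressed. Remove an FRT-flanked cassette by crossing to a Flp deleter, or rebuild with a 2A fusion.
- The allele may not be what you designed. Internal Cre primers also detect random, partial and concatemeric insertions, which can give variegated expression. Sequence across both junctions from outside the homology arms and measure Cre copy number. Do this in several pups, since one founder can transmit different alleles, and breed from a correct one.
- You may be looking too early. Labelling accumulates, particularly if the driver comes on as beta cells mature, so compare pups with animals at six to eight weeks.
- Processing may be losing signal, though this is less likely if the positive cells are bright. Fix in 4% PFA for about four hours at 4 °C, cryoprotect, cut frozen sections and stain with anti-RFP.

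The quickest test is to co-stain existing sections for insulin, RFP and Cre, with a known Cre-positive control, while the junction PCRs run. Red cells that are insulin-positive, with little Cre across the islet, suggest weak or variegated expression. Red cells mostly outside islets suggest a misplaced insert or reporter leak, which a Cre-negative littermate will help distinguish. Widespread Cre without red points to the reporter, so test for stop cassette excision in islet DNA and cross that stock to a proven driver.

If a verified, cassette-free allele is still sparse in adults, try another founder or switch to the established Ins1-Cre knock-in. Avoid using this line for conditional knockouts meanwhile, as most floxed alleles recombine less readily than tdTomato reporters.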